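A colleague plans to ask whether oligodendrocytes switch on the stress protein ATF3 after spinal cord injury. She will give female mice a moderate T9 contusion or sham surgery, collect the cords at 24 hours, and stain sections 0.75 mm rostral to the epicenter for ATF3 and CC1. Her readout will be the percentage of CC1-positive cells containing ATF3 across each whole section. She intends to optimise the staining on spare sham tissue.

Score grey and white matter separately, and stop treating CC1 alone as proof of identity in injured grey matter. At this time and position, grey matter neurons show CC1 signal, so neuronal ATF3 would be credited to oligodendrocytes. Optimising on shams will miss this because their neurons lack the signal.

For grey matter, add a non-mouse SOX10 antibody and require a labelled nucleus within each CC1-positive cell. That should remove neurons, although it is a reasoned fix that still needs trying. Locate neurons with a non-mouse NeuN antibody and by their large bodies and pale nuclei, as injury can weaken NeuN.

Omit only CC1 from adjacent injured sections, matching secondaries and exposure. If signal survives, claim only lineage identity, since precursors also carry SOX10. Then exclude autofluorescence, try a mouse IgG block and recheck.

White matter can be scored with CC1 and an injured no-primary control, as is done in practice without any comparison against other approaches. She should proceed on that basis and list unconfirmed grey matter cells as unresolved, possibly neurons.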